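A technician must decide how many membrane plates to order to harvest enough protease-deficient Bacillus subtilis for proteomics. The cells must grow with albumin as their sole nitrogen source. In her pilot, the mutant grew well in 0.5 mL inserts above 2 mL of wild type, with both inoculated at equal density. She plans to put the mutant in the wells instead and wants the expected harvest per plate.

The usual calculation multiplies pilot density by the new volume, wrongly assuming that yield survives the swap.

Consider where the biomass comes from. With density D and volume V, enzyme supply initially scales with the producer count, P = DpVp. Digestion products cross the membrane and also feed N = DnVn mutants. Assuming similar uptake per cell and good exchange, mutants take the share

f = N / (N + P).

Producers thus pay the whole enzyme cost but recover only 1 − f of the food. If that barely covers the cost, they cannot multiply, and both strains stall.

The pilot had f = 0.5/2.5 = 0.2. The swap gives 2/2.5 = 0.8, where Bacillus may yield no measurable growth. She should keep producers in the wells and divide the biomass required by the pilot's harvest per plate.

This argument fixes no universal threshold. Labs report mixed outcomes, with mixtures of other organisms sometimes matching or beating pure producers. Before ordering, she should vary ratio and albumin concentration in her chosen layout, following each culture to its plateau.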